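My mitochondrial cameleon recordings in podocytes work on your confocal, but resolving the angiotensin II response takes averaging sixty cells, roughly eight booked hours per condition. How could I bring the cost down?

Your best bet is to replace the cameleon with a sensor that gives a larger signal, such as mito-GCaMP6f, CEPIA2mt or mito-R-GECO1. Cameleon ratio changes are small, and one like 4mtD3cpv can miss a rise just above resting calcium, so favour high affinity as well as a wide dynamic range. If measurement noise is the limit, you should need considerably fewer cells. You lose ratiometric correction and gain pH sensitivity, so keep the cameleon for comparing resting calcium.

First, look at your individual traces. If most show a small, noisy rise, change the sensor. If a few respond well and the rest are flat, suspect patchy AT1 receptor expression, which is common in cultured podocytes. One dish loaded with Fluo-4 and given 100 nM angiotensin II will check this. If few respond, check differentiation or coexpress AT1R, provided that suits your question.

You can also save hours straight away by recording more cells per addition. Use a 20x high-NA objective, open the pinhole to 2 or 3 Airy units, and take a frame every two seconds for about three minutes. If transfection leaves only one or two cells per field, viral delivery will help most. Whole-cell mitochondrial signals don't need optical sectioning, so a cheaper widefield system would also do.

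Pilot the new sensor beside the cameleon in one booking. Stimulate each dish only once, because the receptor desensitises, and spread the final recordings over at least three independent cultures.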